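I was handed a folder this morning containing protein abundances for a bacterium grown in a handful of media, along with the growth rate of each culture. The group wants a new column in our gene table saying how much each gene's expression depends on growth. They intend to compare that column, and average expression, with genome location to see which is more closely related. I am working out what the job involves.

Ordinarily I would fit a line per gene and hand it over, but those slopes would partly describe our particular media and measurement errors. Even their signs would be doubtful, and the location trend could disappear or run backward. Means settle with fewer conditions than slopes, so average expression might also win unfairly.

My first task, then, is a literature search. I need all the steady-state, wild-type data with a twofold or wider spread of growth rates, ideally dozens of conditions. After matching genes and converting to copy fractions, I'll fit log fraction against growth rate within each source. Merging first would let differences between labs pose as growth responses. For genes found in most sources, my column will be the mean slope weighted by inverse squared standard error.

How will I know that's enough? I'll rebuild the column from random subsets of conditions, roughly 100 per size, and watch its correlation with location. If that is still growing when I run out of conditions, I'll tell the group it is probably understated.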